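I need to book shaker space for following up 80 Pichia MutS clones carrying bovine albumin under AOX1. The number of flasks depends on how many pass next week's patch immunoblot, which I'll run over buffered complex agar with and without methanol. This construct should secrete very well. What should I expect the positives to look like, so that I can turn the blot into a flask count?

Most people would count clones that are dark with methanol and blank without. That could leave me booking too few flasks and losing good producers, since a strong secretor can be equally dark on both, as albumin-secreting GS115 MutS is.

So I need an empty-vector patch on each membrane, and my positives will be whatever outstains it. I'd trust omitting methanol only after seeing my clones no darker than that patch on a sealed 0% plate incubated elsewhere. I'll book one flask per clone above empty vector and confirm each by Western.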